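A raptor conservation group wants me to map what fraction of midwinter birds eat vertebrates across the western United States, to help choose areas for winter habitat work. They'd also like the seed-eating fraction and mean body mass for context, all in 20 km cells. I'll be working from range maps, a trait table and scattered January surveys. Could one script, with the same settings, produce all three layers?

The vertebrate-eating fraction is what catches my eye, because count-based weights do much better for that metric. For most other midwinter trait means and proportions, equal species weights beat any single rough abundance estimate. One setting could therefore shortchange either the main layer or the other two.

I'll calculate Σ(w × trait) / Σw over each cell's species, scoring diet membership as 1 or 0. The baseline gets w = 1, and the alternative gets each species' mean survey count.

Some sites must stay out of those means. Their unrounded, effort-corrected counts will supply observed values for the same species, adjusted for detection if possible, since perched hawks are easier to spot than sparrows. For each layer I'll check R² and the slope of mapped against observed values, hoping for a slope near one but expecting considerably flatter.

Whether picking weights layer by layer pays off is still an open question. I'll try count weights for vertebrate eaters, keep equal weights elsewhere unless clearly beaten, and recommend fieldwork for any layer that neither version fits.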